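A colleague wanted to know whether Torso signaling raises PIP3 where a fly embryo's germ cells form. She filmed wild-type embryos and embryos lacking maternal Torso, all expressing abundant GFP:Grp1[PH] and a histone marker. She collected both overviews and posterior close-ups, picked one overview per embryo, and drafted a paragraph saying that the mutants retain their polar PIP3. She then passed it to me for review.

Most people would start, as she did, with polar brightness. However, this sensor can remain enriched and even spread without Torso, perhaps by binding other lipids, although that explanation is untested. Her overviews could therefore conceal a decrease. I recommended segmenting individual buds in the close-ups, dividing mean membrane by mean cytoplasmic intensity, and averaging within each embryo. She should align the movies on cycle 10 metaphase, plot the preceding five minutes, and test at metaphase, because the genotypes can look alike just a few minutes earlier.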